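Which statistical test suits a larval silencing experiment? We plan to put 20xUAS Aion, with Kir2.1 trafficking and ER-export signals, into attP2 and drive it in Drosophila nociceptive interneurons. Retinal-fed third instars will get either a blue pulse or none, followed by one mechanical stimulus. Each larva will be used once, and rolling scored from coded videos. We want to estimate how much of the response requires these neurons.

Best answer: People will warn you about repeated measurements, but each of your larvae supplies just one.

I'd look harder at your reference group, which carries a heavy dose of the silencer and is being counted as normal. When a membrane protein is both strongly expressed and helped to the surface, cells can malfunction while it is nominally off. Leak and protein overload are plausible reasons, but neither is established. Comparing on with off then captures only whatever function was left.

In these neurons, 20xUAS Aion with those signals impairs behavior before silencing. Your no-pulse group would start low, and the estimate would be too small. You could still get a convincing p-value, and no choice of test would expose the bias.

So change the construct and the groups first. Build Aion at 5xUAS, which is enough for inhibition in these cells, and keep attP2. Don't extend this to every opsin: KCR1 with the same signals should start from its validated 20xUAS lines, since 5xUAS is untested for it.

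Add driver-only and effector-only larvae, and make your first comparison between those and the unlit experimental animals. If there's a deficit, eliminate stray light, which slow channels accumulate over minutes, give 595 nm closing light and retest. Reduce expression if it remains. With a normal baseline, fit a logistic regression of rolling on genotype, light and their interaction, and report the drop in rolling probability with its confidence interval.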